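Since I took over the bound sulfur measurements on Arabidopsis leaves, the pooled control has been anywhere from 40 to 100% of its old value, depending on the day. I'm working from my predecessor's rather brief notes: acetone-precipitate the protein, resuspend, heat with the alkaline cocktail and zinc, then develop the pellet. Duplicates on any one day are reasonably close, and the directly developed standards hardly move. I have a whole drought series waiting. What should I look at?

Look first at the alkaline cocktail. Close duplicates point to something shared by the day's batch, and your standards skip everything before colour development. Make it fresh, with a fixed mixing order, and keep any zinc precipitate suspended while dispensing. If it contains ascorbate, try omitting it: release needs no reductant, and ascorbate can lower yields in hot NaOH. Trisodium phosphate (0.2 M final) may also be steadier than NaOH. Either change means re-establishing your control value.

Next comes the acetone pellet, which dissolves poorly when overdried. Standardise a short drying time and measure protein after resuspension. Then check the actual heating temperature and time, cap seals and zinc pellet losses.

On three days, run the control with fresh and existing cocktail, alongside BSA and sulfide both added at the heating step. Variable sulfide means trapping or recovery, variable BSA with steady sulfide means release, and variation only in the pool means preparation or storage. Hold the drought series until fresh control aliquots agree within about 15%.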